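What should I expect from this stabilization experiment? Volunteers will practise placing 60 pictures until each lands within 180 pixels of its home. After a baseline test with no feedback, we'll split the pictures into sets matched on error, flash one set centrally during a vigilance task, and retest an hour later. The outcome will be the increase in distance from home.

The usual fear is that the cued pictures might be easier from the outset, but your matching covers that. I'm more interested in the gap between what people will learn and what you'll score them against. Tolerant training leaves lasting biases, and subtracting two distances from a target captures only part of any movement from a biased start. Sideways movement almost vanishes.

A central flash says nothing about a picture's home, so it presumably refreshes the position that the volunteer already holds. Say that position is 60 pixels off. A cued picture stays there, while an uncued one slides 25 pixels sideways and finishes 65 off. Your outcome shows a benefit of five pixels. Expect a small, perhaps nonsignificant, difference even if the cue works.

To measure stabilization, score each delayed placement by its distance from that volunteer's baseline placement of the same picture. Name this drift as primary in advance, and remove baseline errors more than two standard deviations above each person's mean before matching. With the sets pooled, verify that most people's mean drift is less than their mean delayed error, and fall back on error otherwise. Then test uncued minus cued drift, where a positive value means stabilization. The evidence that this improves sensitivity is still thin, and a steady memory can be wrong, so report distance from home as well.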